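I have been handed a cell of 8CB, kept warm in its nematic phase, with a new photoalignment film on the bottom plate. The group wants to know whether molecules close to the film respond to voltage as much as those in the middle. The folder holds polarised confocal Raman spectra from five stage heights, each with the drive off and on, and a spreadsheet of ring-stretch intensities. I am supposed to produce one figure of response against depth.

I could divide the two columns, but switching alters the refractive index and therefore the focus, differently at each height. I might plot mostly optics and credit the film. I need a polarisation-insensitive 8CB band from those same spectra. I will try the region near 625 cm⁻¹, which works for 5CB, and confirm its constancy by rotating the polarisation on an aligned, untwisted cell. Calling that intensity N and the ring stretch S, I will plot (S_off/N_off)/(S_on/N_on). I will believe only depth differences that exceed the noise after this division.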